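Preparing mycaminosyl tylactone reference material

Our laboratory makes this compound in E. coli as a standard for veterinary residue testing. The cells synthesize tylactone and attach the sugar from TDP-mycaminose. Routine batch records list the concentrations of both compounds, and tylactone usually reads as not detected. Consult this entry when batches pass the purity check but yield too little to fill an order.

1. Culture the producer alongside its equivalent without sugar genes. Those genes can sharply reduce macrolactone output, so a clean batch does not show that sugar supply is adequate.

2. Calibrate both analytes and check their recoveries, since the amino sugar changes ionization and extraction.

3. Divide the producer's glycoside plus tylactone by the control's tylactone, all in molar units. A value far below one makes sugar metabolism the priority.

4. For low values, knock out rmlC, wecDE and vioAB where present, because they consume mycaminose's precursor. Leave rmlA and rmlB to make it. This step matters most and may give around tenfold.

5. Run extra tenfold and hundredfold dilutions so that improved batches stay within calibration.

6. Test more sugar gene copies in the knockout, then synthase refinements, which tend to give smaller gains than the knockouts.

7. Accept changes on absolute glycoside titre against the parent in biological triplicate, and repeat step 3. This check is needed because the guidance comes from limited experience with a different sugar, desosamine.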